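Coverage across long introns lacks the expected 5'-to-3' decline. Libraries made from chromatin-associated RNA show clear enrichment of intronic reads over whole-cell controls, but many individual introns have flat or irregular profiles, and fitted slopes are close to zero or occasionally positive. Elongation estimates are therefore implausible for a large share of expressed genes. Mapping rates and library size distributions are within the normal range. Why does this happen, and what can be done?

Most likely, your intronic reads are a mixture of nascent RNA and other RNA that remains on chromatin, with noise further obscuring individual slopes. The expected slope requires growing transcripts to dominate, with prompt splicing and intron decay. Intronic enrichment alone doesn't establish that. I'd check these causes in order.

1. Persistent introns add a plateau that obscures the slope. Compare interior coverage with reads crossing both exon-intron boundaries. Excess interior signal suggests excised introns, while high boundary coverage with few spliced reads suggests slow splicing or retention. Exclude both classes from rate fitting. Excised introns degraded slowly from the 5' end may even cancel or reverse the slope, though this is unlikely in typical long mammalian introns. Check the same introns in your whole-cell controls, provided they aren't poly(A) selected. A decline there implies that degradation outpaces elongation and argues against cancellation. If coverage rises, try fitting both profiles together, with an excised intron term and the fraction of it left on chromatin.

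2. Other transcripts and mapping artifacts create bumps. Inspect strand-specific, uniquely mapped coverage, and mask snoRNAs, repeats, alternative exons, internal promoters and poorly mappable regions. Peaks that recur across replicates point here or to GC bias.

3. Individual introns may have too little signal. Slopes that change sign between replicates suggest noise. Use well-expressed long introns, ideally over 50 kb in mammals, with robust fits to 1 to 5 kb bins. Because rate depends on the reciprocal of the slope, report near-zero slopes as unresolved.

4. Library preparation can distort coverage. Poly(A) selection or oligo(dT) priming calls for new random-primed, rRNA-depleted libraries. Substantial intergenic signal on both strands suggests genomic DNA and calls for more thorough DNase treatment.

The quickest overall test is to average normalized profiles across your longest filtered introns. If the decline returns, estimate slopes for groups of genes. If it doesn't, check the fractionation and try a more stringent wash, typically 1 M urea, 0.3 M NaCl and 1% NP-40, although some excised introns may survive it.

Even a clean slope reflects initiation relative to elongation speed, so it needs expression normalization and calibration to give absolute rates. For dependable per-gene values, use DRB washout with 4sU labeling and follow the wave front at about 10, 20, 30 and 40 minutes. In mammalian cells, expect roughly 2 to 4 kb per minute.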